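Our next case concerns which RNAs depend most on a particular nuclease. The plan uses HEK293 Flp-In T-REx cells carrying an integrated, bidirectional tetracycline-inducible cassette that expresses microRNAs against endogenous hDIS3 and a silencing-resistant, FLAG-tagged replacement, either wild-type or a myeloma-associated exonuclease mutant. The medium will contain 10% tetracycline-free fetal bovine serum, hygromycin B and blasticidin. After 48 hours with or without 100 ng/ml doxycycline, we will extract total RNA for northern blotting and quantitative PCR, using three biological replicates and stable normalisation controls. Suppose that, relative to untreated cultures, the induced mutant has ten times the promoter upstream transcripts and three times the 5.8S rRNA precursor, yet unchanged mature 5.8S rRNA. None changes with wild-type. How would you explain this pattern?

We would read this as showing that promoter upstream transcripts depend heavily on hDIS3 exonuclease activity for their removal, while 5.8S precursor trimming is slowed. Mature 5.8S rRNA is abundant, long-lived and still being made, so a small precursor pool can triple without noticeably depleting it.

Could leaky expression have compromised our untreated baseline? With tetracycline-free serum and blasticidin maintaining the repressor, any leak should be slight, and endogenous hDIS3 remains largely unsilenced. Leak would also raise the baseline, shrinking the differences we see. Since wild-type induction changes nothing, our reading holds: the mutant impairs decay of these transcripts and precursor processing, while the mature pool is maintained over 48 hours.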